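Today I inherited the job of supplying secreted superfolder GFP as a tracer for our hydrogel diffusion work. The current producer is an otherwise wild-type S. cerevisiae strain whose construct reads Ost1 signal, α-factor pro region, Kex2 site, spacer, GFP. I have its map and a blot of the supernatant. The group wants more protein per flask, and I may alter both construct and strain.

The first thing to try is a shorter leader. I will delete everything between Ost1 and mature GFP while preserving signal cleavage. This GFP needs the pro region chiefly when ER entry is posttranslational, and Ost1 makes entry cotranslational. Although the hybrid accelerates ER export and performs well in Pichia, in our yeast it increases Vps10-dependent loss. Simply driving expression harder would leave that route open.

I might gain around threefold, but that figure is an inference and other labs' experience is mixed. I must compare single-copy integrants myself, blotting pellets and supernatants for amount and size.

If FM 4-64 imaging still places GFP in the vacuole, I will remove Vps10 domain 1 and verify that carboxypeptidase Y stays inside. With synthesis unchanged, an F-fold improvement implies a previous loss of about 1 − 1/F.

For any different tracer, fluorescent proteins included, I will start over and score Ost1 alone, the hybrid and the full α-factor leader on yield and processing.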